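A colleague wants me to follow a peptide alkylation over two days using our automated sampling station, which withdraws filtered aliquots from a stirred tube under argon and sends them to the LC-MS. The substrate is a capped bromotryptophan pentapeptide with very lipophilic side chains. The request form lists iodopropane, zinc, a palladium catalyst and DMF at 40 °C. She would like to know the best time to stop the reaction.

Timing comes after solvent. If this peptide barely dissolves in DMF, my filter will exclude much of it, and I will probably be watching a Negishi coupling stall and shed bromine. I will check that it dissolves in anhydrous 3:2 DMF/DMSO and record the time course in that mixture, degassed. Going entirely to DMSO would dissolve it too, but probably give less product. I will plot product, bromide and debrominated peptide individually and stop when product levels off. The ratio is only lightly tested, so a 3:1 tube is worth comparing.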